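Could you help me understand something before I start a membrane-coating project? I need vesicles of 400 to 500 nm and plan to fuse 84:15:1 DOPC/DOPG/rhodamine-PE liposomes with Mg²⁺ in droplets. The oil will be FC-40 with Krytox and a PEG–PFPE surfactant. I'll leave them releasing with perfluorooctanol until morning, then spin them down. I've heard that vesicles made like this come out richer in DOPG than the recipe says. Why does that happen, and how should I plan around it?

A vesicle preparation's final ratio depends on how much of each lipid survives processing, and your route keeps DOPC and rhodamine-PE only about a third as well as DOPG. By calculation, your 15% DOPG becomes roughly 35%.

The reason is unsettled. DOPC and the dye might move into the oil more readily, or centrifugation might collect a DOPG-rich portion of the vesicles. The shift belongs to emulsification, overnight release and spinning taken together, so I would measure across that whole sequence.

1. Save some starting liposomes, and process the rest exactly as you will for the coating work.

2. Analyze both samples by LC-MS/MS with EquiSPLASH internal standards at 0.05 μg/mL per lipid. Zeta potential can't replace this, since leftover anionic Krytox could also make the surface more negative.

3. Divide each lipid's standardized signal in the product by that in the starting sample. Divide each answer by DOPG's to get relative retention, r. The dye's value is less exact because it lacks a matched standard.

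4. If the ratios agree, keep your recipe. Otherwise, first try supplying more of the poorly retained lipids. For target fractions tᵢ, start with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). With r at one third for DOPC and dye, aiming for 15% DOPG means starting near 5.5%.

5. Make that mix as a pilot, changing nothing else, and measure its composition again, because the formula assumes retention is independent of the mix.

6. Size and count the pilot vesicles. Less DOPG may mean less fusion and a smaller harvest. Expect a 15% start to give only about half the vesicles that a 30% start would.

You can do all this without settling the mechanism. Adopt the new recipe when the pilot meets your needs, and describe the coating vesicles by their measured ratio.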